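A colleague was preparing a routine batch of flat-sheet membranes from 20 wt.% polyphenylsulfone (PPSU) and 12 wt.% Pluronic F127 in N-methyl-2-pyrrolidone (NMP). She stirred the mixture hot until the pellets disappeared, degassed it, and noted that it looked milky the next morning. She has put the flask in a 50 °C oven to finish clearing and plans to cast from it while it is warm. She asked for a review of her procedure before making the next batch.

The oven step needs to be replaced with a stay in the freezer. This mixture separates on heating, and its separation temperature drops as F127 content rises. At 20 wt.% PPSU, room-temperature miscibility ends at about 10 wt.% additive. Her recipe is two-phase from 20 °C to about 200 °C, where NMP boils, so no warm hold will clear it. Chilling homogenizes it, and separation resumes slowly enough at room temperature to allow casting.

The revised procedure puts all the heating first.

1. Dissolve both polymers at 120 °C for about 5 hours, stirring vigorously.
2. Degas in the closed flask at 60 °C for about 12 hours. Cool to room temperature and gently remix any layers. Milkiness is expected here.
3. Seal the flask and chill it to about −16 °C. Keep the batch even if it gels. The necessary time is not established, so begin with overnight and try shorter holds on small aliquots.
4. Stand it on the bench until it reaches 20–25 °C, probably a few hours. Use no heat, and leave it sealed to exclude condensation.
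5. Confirm that it is transparent and flows smoothly, without layers or lumps. If it is hazy, chill it longer before changing the recipe.
6. Cast promptly with the plate and blade at room temperature. Watch a spare aliquot for returning turbidity to learn the working time.

Her present batch can be cooled, remixed and taken on from step 3. She should also drop the warm casting, because the cleared solution is only metastable, and heating it to thin it or release bubbles can undo the treatment.

The evidence for this behavior is limited and mostly visual, and neither shelf life nor milder chilling has been established. She can check her own polymer grades by comparing sealed aliquots kept warm, kept cold, and chilled then returned to the bench.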